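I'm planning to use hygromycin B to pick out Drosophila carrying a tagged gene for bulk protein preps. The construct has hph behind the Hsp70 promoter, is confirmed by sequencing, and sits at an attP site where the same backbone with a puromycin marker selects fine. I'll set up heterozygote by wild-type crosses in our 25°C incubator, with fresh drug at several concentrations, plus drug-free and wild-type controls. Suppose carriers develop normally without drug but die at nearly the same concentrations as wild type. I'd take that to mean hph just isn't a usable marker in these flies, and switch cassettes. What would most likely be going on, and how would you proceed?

Is the construct or its location at fault? Probably neither. The sequence is confirmed, and the site supports puromycin selection. Is hph itself harmful? Carriers develop normally without drug, so I doubt it. Stale drug would let wild type survive, which is the opposite problem.

What are the larvae doing in the vial? They churn the food and eat its microbes. Hygromycin could kill live yeast, and the loss of sensitive siblings could leave the food poorly worked. Either might hurt carriers. But a nutritious medium should limit starvation, and sparse cultures usually still yield adults. I rank these lower.

What are the larvae doing to the drug? They swallow it continuously, so they must inactivate it as fast as it enters their cells. How much enzyme do they have for that? Hsp70 is a heat-inducible promoter, and at 25°C it gives only a weak leak. Does the puromycin result show that this leak is enough? Only for a different enzyme facing a different drug. Hygromycin also blocks translation, so a young larva that starts with too little enzyme may never catch up.

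Would the planned controls reveal this? No. Every vial leaves the promoter uninduced, so an underexpressed marker would look just like a useless one.

I think too little Hph at 25°C is the most likely cause, though I am only moderately sure. I would test induction before switching cassettes. Repeat the dose series at matched egg densities, with and without a daily 37°C shock of 30 to 60 minutes, starting in late embryos. Shock the wild-type and drug-free controls too. If carriers now survive doses that kill wild type, the marker works. For bulk preps, I would then move hph behind a strong constitutive promoter, since heat shock could alter your protein. If induction opens no gap, use the puromycin cassette.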